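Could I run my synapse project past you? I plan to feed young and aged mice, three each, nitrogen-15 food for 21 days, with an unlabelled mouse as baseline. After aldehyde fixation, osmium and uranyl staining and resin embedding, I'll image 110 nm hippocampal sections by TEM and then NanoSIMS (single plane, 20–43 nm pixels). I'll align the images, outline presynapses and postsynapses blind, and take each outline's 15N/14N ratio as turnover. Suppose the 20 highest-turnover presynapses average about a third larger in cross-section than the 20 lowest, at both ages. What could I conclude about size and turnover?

You could conclude that higher-turnover presynapses tend to have modestly larger profiles at both ages, provided the trend holds across individual mice.

I do wonder whether outline size could itself set the ratio. But 15N/14N divides one count by another from the same pixels, so area cancels. Small outlines give fewer counts and noisier ratios, which would scatter them into both your top and bottom twenty, without favouring the bottom.

What about signal blurring in from neighbours? A bouton is roughly 500 nm or more across, against a beam of roughly 50–100 nm, and a third more area means only about 15% more diameter. The share of signal coming from the edge would differ by just a few percentage points between your groups, and the neighbouring tissue is labelled too. That is too little to plausibly sort them into opposite extremes.

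So I'd report the association, plotting ratio against area for all presynapses in each mouse. It links size with new nitrogen incorporated over 21 days, leaving open which drives which.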